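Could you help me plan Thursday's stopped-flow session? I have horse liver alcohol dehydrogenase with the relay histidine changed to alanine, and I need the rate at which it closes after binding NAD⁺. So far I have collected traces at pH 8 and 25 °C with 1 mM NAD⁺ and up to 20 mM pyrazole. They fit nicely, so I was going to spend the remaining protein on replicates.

Spend that protein on trifluoroethanol and caprate runs alongside pyrazole, watching tryptophan quenching with 295 nm excitation. Vary NAD⁺ and each trap, starting with 4–30 mM for trifluoroethanol, and treat wild type identically.

Without the histidine, proton loss after pyrazole binds may set your rate, however much you add. Replicates would only make that wrong number more precise. If closure comes before trapping, its constants cannot depend on the trap, so a much lower plateau with pyrazole exposes later chemistry. Fit the quickest trap's full curves globally for closing and reopening, remembering that it too may be partly limiting.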